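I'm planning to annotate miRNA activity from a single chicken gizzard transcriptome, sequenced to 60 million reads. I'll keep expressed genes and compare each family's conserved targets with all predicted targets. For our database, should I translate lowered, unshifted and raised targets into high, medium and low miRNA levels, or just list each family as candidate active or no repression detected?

Silent genes could masquerade as repressed ones, but your expression filter deals with that. The larger issue is that three grades require the readout to distinguish little from very little. When an agent is measured through its action, all amounts too small to act can look alike.

Many of your unshifted families are probably in that range already. Calling them "medium" and the raised ones "low" would give database users a difference that may not exist.

Use the two labels. In mouse and human profiles, lowered targets suggest an abundant miRNA, but raised targets mark no detectable drop below the unshifted group. Raised sets tend to have long, GC-poor 3′UTRs, so they may reflect the genes themselves. For chicken this remains a suspicion. To settle it, measure miRNAs from all three groups by RT-PCR, test each shifted group against the unshifted one, and compare their targets' UTR length and GC content. Add a third grade only if the raised group really is scarcer.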